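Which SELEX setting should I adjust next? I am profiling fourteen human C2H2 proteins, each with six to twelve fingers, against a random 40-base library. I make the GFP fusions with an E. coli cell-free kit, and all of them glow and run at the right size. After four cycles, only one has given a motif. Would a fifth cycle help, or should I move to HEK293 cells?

Change the protein source to wheat germ extract first. Reclone into an SP6 vector with N-terminal eGFP and use 5 µL of coupled transcription-translation reaction per selection per cycle. About one success in ten is normal for bacterial translation of these arrays, and HEK293 lysate is only modestly better, whereas wheat germ works around half the time. Glowing, correctly sized protein can still fail to select DNA, so judge by motif enrichment. The odds are approximate, and you can check them by rerunning your one success and several failures from both extracts together.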